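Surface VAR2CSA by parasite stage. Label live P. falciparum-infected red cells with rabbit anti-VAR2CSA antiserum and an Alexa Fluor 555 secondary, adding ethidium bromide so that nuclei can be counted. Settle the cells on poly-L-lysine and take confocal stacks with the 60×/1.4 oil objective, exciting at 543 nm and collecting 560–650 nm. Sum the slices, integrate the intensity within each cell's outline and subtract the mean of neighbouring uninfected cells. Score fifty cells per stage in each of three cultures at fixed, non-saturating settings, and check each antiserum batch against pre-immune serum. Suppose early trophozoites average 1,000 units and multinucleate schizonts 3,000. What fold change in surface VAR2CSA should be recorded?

Pairing ethidium with surface antibody staining works well in malaria flow cytometry, where the antibody usually carries a green fluorophore and ethidium is read in a separate red channel. Integrating whole-cell intensity likewise assumes that the antibody is the only signal that differs between the cell and its background reference. Your preparation meets neither condition.

Ethidium bound to nucleic acid is excited well at 543 nm and emits broadly around 600 nm, squarely within your 560–650 nm window. Summing the stack therefore adds the parasite's DNA and RNA fluorescence to the Alexa Fluor 555 signal. Uninfected red cells have essentially no nucleic acid, so subtracting them removes none of it. Pre-immune serum would reveal the problem if imaged with ethidium at matching stages, but a batch check does not correct your measurements.

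The effect is to inflate the schizont value, because an early trophozoite has about one genome, whereas a schizont can have roughly 16 or more, along with more RNA. As an illustration, a constant 800 units of antibody signal plus ethidium contributions of 200 and 2,200 would reproduce your numbers exactly. If the nuclei are bright enough to count in this channel, a contribution on that scale is entirely plausible. Surface VAR2CSA may rise somewhat after the early trophozoite stage, but these totals cannot distinguish that from no change or even a fall.

You should not record a fold change in surface VAR2CSA from these data. The threefold figure describes combined antibody and ethidium fluorescence, and probably overstates any surface increase. Repeat with Hoechst 33342 in its own channel, or use an Alexa Fluor 647 secondary with separate excitation and detection, confirming separation with single-stained cells. Then subtract stage-matched pre-immune infected cells and calculate the ratio. Measuring only the rim in your existing stacks is an unreliable rescue, because schizont nuclei lie close to the membrane.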